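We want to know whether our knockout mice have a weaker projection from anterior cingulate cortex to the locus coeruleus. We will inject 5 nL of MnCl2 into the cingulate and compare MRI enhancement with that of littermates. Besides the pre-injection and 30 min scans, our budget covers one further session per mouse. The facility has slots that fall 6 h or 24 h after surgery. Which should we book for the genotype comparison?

Most people would book 24 h, to give the tracer time to reach the pons. That risks comparing two faded signals and missing a real deficit. Book 6 h provisionally.

Divide the route, roughly 8 mm, by a transport speed near 5 mm/h, and arrival comes within two hours. Your small cortical deposit will be almost gone the next day, so the locus coeruleus can enhance by 6 h and then lose manganese faster than it receives it. The later slot better suits the globus pallidus and substantia nigra, which are closer but keep accumulating, possibly through the striatum.

This timing has only modest support, and your mutation could slow transport. First scan a few mice of each genotype at both delays, adding an intermediate scan if possible. If their time courses differ, keep both sessions, because one would confuse delay with weakness.

For the comparison, use 100 × (S(6 h)/S(30 min) − 1), where S is the regional mean in aligned, normalized images. Match injection positions across genotypes and exclude ventricular spillover.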